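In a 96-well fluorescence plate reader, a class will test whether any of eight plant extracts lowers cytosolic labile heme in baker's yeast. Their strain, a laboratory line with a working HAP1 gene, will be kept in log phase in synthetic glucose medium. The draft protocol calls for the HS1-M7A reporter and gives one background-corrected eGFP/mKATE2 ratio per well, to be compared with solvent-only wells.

Calibrate both M7A and HS1 in this strain before adding extracts.

1. How is that done? Read untreated wells alongside heme-depleted and hemin-saturated references. For ratio R, occupancy is (R − R_empty)/(R_full − R_empty).
2. Why not assume M7A's customary 20-60%? That range comes from Hap1-defective S288C. With working Hap1, M7A sometimes reaches 40% but is often almost empty despite adequate heme, which conceals decreases.
3. Which reporter should the class use? M7A stays if it clears both limits beyond noise. If it is empty, a well-loaded HS1 is worth trying. Screen with HS1 once it demonstrably responds to partial succinylacetone depletion.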